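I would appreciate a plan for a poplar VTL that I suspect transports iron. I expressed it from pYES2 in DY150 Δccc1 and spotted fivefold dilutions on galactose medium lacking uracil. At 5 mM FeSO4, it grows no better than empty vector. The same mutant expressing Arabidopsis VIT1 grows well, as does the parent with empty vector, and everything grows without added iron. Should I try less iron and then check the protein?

Yes, go ahead with both. A negative VTL result needs repeating in another strain when it comes from BY4741, which can conceal rescue that DY150 reveals. Your cells are already DY150 and your controls behave properly, so ordinary troubleshooting is the right next step.

Repeat the spots over a lower range, such as 1, 2, 3 and 4 mM FeSO4, keeping the same controls and a plate without added iron. Look for a concentration at which the empty-vector mutant is impaired and your candidate grows further along the dilution series. It need not match the wild type.

If no difference appears, check accumulation after galactose induction by immunoblotting a tagged version, and examine localisation with a fluorescent fusion. A protein that is scarce or retained in the endoplasmic reticulum may be unable to protect the cells.

Rescue at a lower dose would support iron removal from the cytosol. Otherwise, report that the protein did not complement DY150 Δccc1 under the conditions tested, which does not rule out iron transport in poplar.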